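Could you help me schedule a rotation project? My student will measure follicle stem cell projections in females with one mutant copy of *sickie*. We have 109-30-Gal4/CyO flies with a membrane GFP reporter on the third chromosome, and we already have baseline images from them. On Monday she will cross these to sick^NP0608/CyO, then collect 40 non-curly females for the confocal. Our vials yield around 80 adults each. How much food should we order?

The adults you count from a cross are the genotypes that segregation produces, minus those that die. Losing CyO/CyO normally leaves one third non-curly. Here that class dies too, because 109-30-Gal4 is itself an insertion in *sickie* and does not complement the lethal sick^NP0608 allele. Your intended females would have both copies impaired, and you should expect almost none.

I would change the project as follows.

1. Record the driver as a *sick* mutant chromosome, and cancel the large cross.
2. Keep one test vial if you want confirmation, since the lethality was described without counts and occasional escapers cannot be excluded.
3. Cross the driver and reporter stock to UAS-*sick* RNAi with temperature-sensitive Gal80. Raise the offspring cool, then warm the adults to start knockdown.
4. Compare their projections with those of identically treated driver-bearing controls. Your baseline flies already have one impaired copy.
5. Pilot the new cross to find the usable adult fraction, f. Order at least 2N/(Af) vials, with N = 40 females and A = 80 adults per vial.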